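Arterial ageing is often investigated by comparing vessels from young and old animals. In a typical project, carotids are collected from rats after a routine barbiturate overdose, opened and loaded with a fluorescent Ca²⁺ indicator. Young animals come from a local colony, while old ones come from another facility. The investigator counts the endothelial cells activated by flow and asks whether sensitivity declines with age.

Most investigators would first match the pentobarbital dose and confirm viability with acetylcholine. Neither precaution is sufficient. Pentoject can nearly eliminate flow responses in washed arteries that still respond to acetylcholine, while an equal dose of Euthatal leaves them intact. Different purchasing habits could therefore masquerade as ageing.

Specify CO₂ euthanasia at both sites. Where a barbiturate is unavoidable, compare each product with CO₂ in a few animals, scoring responses to flow without agonist. Include both ages in this check, because the limited evidence concerns young adult males.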